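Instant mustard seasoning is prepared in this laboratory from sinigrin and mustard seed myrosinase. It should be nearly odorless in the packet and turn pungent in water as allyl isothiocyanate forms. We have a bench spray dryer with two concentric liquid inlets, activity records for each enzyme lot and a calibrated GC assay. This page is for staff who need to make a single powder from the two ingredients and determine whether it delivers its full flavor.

A flavor assay after rehydration reflects both how much enzyme survived and how much substrate remains unspent. With mild drying, the second is often the greater concern, because flavor formed in the dryer can escape with the exhaust. Enclosing myrosinase in the particle's center for safety may make that loss worse.

1. Route sinigrin through the inner inlet and myrosinase through the outer. Droplets solidify from the outside, so central enzyme stays active longest. In terms of Pe = κ/(8D), with κ the rate of decline of squared diameter and D the solute's diffusivity, the high-Pe protein should gather in the skin while low-Pe sinigrin spreads inward. This routing lets those movements keep them apart.
2. Make each feed 3% in maltodextrin and pump each at 2.5 mL/min. Use a 120 °C inlet and cap the outlet at 50 °C, so that the enzyme has little need of shelter.
3. Try sinigrin at 1–4% of the carrier and a 1:10 enzyme-to-substrate mass ratio. Adjust for the lot's activity, since too little enzyme leaves conversion unfinished.
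4. Prepare a second batch with the inlets exchanged. The routing and amounts come from garlic chemistry, where the wrong order costs roughly a fifth or more, and the mechanism is unconfirmed. A slow or surface-sensitive myrosinase may behave differently.
5. Dry each ingredient alone and blend them at identical loadings. This reference cannot have reacted in flight, so it sets the target.
6. Dissolve all three powders in closed vials and assay after an hour, checking that conversion has leveled off. Each mole of sinigrin gives at most one mole of product.
7. Supplement any weak sample with fresh myrosinase. Restored yield shows insufficient active enzyme. Unchanged yield suggests that sinigrin is gone, so review the routing and any exposure to damp.
8. Pack the seasoning promptly in dry, airtight pouches, because absorbed water also sets the reaction going.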